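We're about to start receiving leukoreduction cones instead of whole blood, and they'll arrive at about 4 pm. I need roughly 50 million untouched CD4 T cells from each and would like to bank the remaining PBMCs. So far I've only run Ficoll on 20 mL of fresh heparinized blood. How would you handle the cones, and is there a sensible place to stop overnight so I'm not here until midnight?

I'd run the Ficoll and freeze the spare PBMCs on arrival, which takes about three hours, then isolate CD4 cells next morning. A cone usually holds around a billion PBMCs in 5 to 10 mL, so the main change is dilution.

Drain it, flush with PBS containing 2% FBS and 2 mM EDTA, and bring to about 120 mL. Layer 30 mL over 15 mL Ficoll in each of four tubes, and spin at 400 g for 30 minutes at room temperature, brake off. Wash once at 300 g, then twice at 150 to 200 g for 10 minutes to remove platelets.

Reserve 400 million PBMCs, which should give 50 million CD4 cells from most donors by negative selection. Hold them overnight at 4°C in complete medium at about 5 million/mL. Next morning, filter, recount and isolate, checking purity with CD3 and CD4. Freeze the rest at 20 to 50 million per vial in 90% FBS with 10% DMSO, in a controlled-rate container at minus 80°C, moving them to liquid nitrogen the next day. Label the vials beforehand, as there may be 30.

If you can't stay, leave the sealed cone at room temperature and process it first thing. T cells tolerate this well, though you may get more granulocyte contamination and poorer monocytes. Whichever schedule you choose, keep it consistent across donors.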